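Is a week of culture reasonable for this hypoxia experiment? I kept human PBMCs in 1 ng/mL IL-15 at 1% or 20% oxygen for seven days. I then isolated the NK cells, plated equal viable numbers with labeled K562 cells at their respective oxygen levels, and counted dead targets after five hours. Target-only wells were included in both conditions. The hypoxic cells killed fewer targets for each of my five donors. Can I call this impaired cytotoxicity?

Keep your day 7 harvest and calculate specific killing in the usual way:

Specific killing (%) = 100 × (test death − spontaneous death) / (100 − spontaneous death).

Enter death as a percentage of labeled targets, and take spontaneous death from the target-only wells at the same oxygen level. Plot the two conditions for each donor, and report the mean paired difference with a confidence interval. If the deficit holds after that correction, you can call it impaired cytotoxicity.

A week is a problem when people judge suppression in PBMC cultures by CD107a or IFN-γ staining. By then degranulation has evened out, and IFN-γ can favor hypoxia, apparently because the normoxic controls have divided and lost cytokine output. Those measurements are better made on day 3.

You counted dead targets, so your result does not depend on either marker. The killing defect persists through day 7, and plating equal viable NK numbers means that extra growth at 20% oxygen did not simply supply more effectors. There is no reason to repeat this with a shorter culture.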